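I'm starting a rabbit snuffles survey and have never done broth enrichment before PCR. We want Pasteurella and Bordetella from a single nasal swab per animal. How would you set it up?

I'd elute each swab, keep part for direct PCR and enrich the rest in two separate broths. Bordetella bronchiseptica grows more slowly than Pasteurella multocida and much of the nasal flora, so one shared overnight broth can miss it.

As a starting protocol:

- Sample deeply from both nostrils with one fine flocked swab. Place it in 1 mL liquid Amies, keep it cool and process within 24 hours, as Pasteurella survives poorly.
- Vortex, then freeze 200 µL for direct extraction.
- For Pasteurella, add 200 µL to 3 to 5 mL BHI with 5% serum and incubate at 37 °C for about 18 hours.
- For Bordetella, add 200 µL to the same volume of BHI with 20 to 40 µg/mL cephalexin to reduce competitors. Shake with good aeration at 37 °C for 40 to 48 hours.
- Pellet 1 mL of each at 10,000 × g for five minutes, wash in PBS and extract with a bacterial DNA kit.
- Use published assays, commonly kmt1 for P. multocida and the region upstream of flaA for B. bronchiseptica. Include an internal amplification control, and carry a blank swab and a weak positive through each batch.

Pilot this on 10 to 20 rabbits, including some with snuffles, and on negative eluates spiked with about 10 to 100 cells of each species. Compare direct and enriched results. With qPCR, a clearly earlier Cq shows that the target grew, whereas cloudiness only shows that something did. If direct PCR finds just as many positives, drop the broths.

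If overgrowth is a problem, or you want isolates for susceptibility testing, use blood agar for Pasteurella and MacConkey for Bordetella, reading at 24 and 48 hours. Freezing leftover eluate in 15 to 20% glycerol at −80 °C keeps that option open.

Handle cultures at BSL-2, away from PCR setup. Record recent antibiotics too, since treated rabbits may be positive only by direct PCR.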